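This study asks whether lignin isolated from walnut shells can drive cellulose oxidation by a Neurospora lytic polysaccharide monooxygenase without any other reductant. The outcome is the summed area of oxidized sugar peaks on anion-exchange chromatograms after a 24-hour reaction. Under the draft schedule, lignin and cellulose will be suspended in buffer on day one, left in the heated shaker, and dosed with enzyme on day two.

The schedule will be amended so that dry lignin, cellulose, buffer and enzyme are combined in one session. A warm day without enzyme can reduce yield even when nothing is discarded, which would understate this lignin's ability. Only freshly assembled reactions will enter the primary analysis.

Because support for this precaution is limited and varies between laboratories, the analyst should also run the two-day schedule in replicate, with equal time after enzyme addition. Its blank-corrected area will be divided by the fresh value, and that schedule permitted only if the ratio approaches or exceeds one.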